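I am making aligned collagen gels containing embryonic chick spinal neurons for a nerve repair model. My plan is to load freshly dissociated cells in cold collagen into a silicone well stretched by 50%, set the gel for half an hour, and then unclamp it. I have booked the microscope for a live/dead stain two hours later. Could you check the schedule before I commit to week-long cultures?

Unclamp as short fibrils first appear, after about five minutes at room temperature, then finish gelation for 30 minutes at 37 °C. Fibrils can align while the collagen is partly liquid, whereas a set gel buckles and probably passes damaging stress to cells. Your schedule could kill most neurons within three days, even rounded ones that stain live at two hours. Fix the timing before adjusting the stretch. The evidence comes from hippocampal neurons, so check your chick cells on day 3 against unstretched gels, using live/dead staining and a metabolic assay.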